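A label can part company with whatever it is meant to report. Natural killer cells cultured with activated T cells acquire the T cell marker CD3 on contact. A cytometry gate that rejects everything bearing CD3 then throws away real killer cells, because the marker records an encounter as well as an identity.

Similarly, when antibody-secreting cells are loaded into tiny open capture particles, stray antibody drifts onto other cells' particles and makes non-secretors look active, unless a soluble blocker intercepts it. Both signals persist where the supposed source is absent.

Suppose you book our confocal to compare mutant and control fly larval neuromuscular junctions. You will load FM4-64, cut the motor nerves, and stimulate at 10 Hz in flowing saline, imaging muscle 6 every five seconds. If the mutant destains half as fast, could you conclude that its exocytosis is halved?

We would advise against that conclusion. Your dye stands for vesicles that have yet to fuse, but like borrowed CD3 or stray antibody, it can turn up elsewhere, in this case in membrane that has already fused. Both rates could read low, and a mutant that merely retrieves membrane sooner could appear to release less.

Destaining follows exocytosis only if dye escapes before retrieval. FM4-64 leaves membranes slowly, and flow carries off only what has dissolved. Laboratories report mixed results, so treat this as a suspicion to test in larvae. Perfuse a β-cyclodextrin scavenger, Advasep-7 or Captisol, starting near 1 mM. Unlike the antibody blocker, it must stay throughout the measurement. Then repeat both genotypes with scavenger and the faster-dissociating FM2-10, which should destain no faster. If it is faster, improve clearance before comparing rates.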